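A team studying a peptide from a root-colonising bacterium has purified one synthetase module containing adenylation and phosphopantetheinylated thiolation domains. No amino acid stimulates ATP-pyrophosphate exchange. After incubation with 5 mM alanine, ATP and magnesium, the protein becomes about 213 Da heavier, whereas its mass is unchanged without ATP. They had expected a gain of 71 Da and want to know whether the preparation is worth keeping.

The ATP-dependent gain of 213 Da is three times the mass of an alanine residue.

**1. What does this suggest, and how is it checked?**

The module may attach alanine repeatedly. The shift is n × (89.09 − 18.01) Da, which fits n = 3. Repeat the loading with alanine and ATP at about two equivalents per protein, and look for the 71 Da gain that excess substrate can hide.

**2. Why does the exchange result not condemn the preparation?**

That assay sees only ATP remade from the adenylate. An effectively one-way enzyme would remake almost none. This explanation rests on little evidence, so test forward activity directly.

**3. How should the substrate preference be measured?**

Trap the adenylates across the entire panel. Each 300 µL reaction holds 150 mM hydroxylamine, 10 µM protein, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 75 mM Tris at pH 8. Allow 16 hours at 30 °C. Mix 1:1 with 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl, then centrifuge. Rank absorbances at 540 nm after subtracting matched enzyme-free blanks, accepting only those well above the substrate-free control.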